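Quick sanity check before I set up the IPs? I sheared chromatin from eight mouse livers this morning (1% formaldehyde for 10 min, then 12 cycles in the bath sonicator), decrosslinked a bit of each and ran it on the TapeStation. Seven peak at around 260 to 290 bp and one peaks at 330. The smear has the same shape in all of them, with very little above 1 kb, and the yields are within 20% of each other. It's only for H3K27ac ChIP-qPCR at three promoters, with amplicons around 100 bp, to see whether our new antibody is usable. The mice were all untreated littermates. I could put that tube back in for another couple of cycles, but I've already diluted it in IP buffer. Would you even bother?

No, I wouldn't bother. A peak at 330 bp is comfortably within the usual 200 to 500 bp range, and the difference won't matter with 100 bp amplicons. Sonicating again in IP buffer would only make that sample's handling less comparable.

For the IPs, I'd do the following:

1. Use equal amounts of chromatin, around 5 to 10 µg by DNA content, and set aside 2 to 5% of each as input before adding antibody.
2. Start with about 2 µg of antibody, or the supplier's recommended amount, overnight at 4 °C alongside a matched IgG. Include a trusted H3K27ac antibody if you can borrow one.
3. Make sure you have a negative region, such as a gene desert, as well as your three promoters. Enrichment over that tells you more than enrichment over IgG.
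4. Compare percent input. Active promoters typically give a percent or more, and tenfold or better over the negative region would satisfy me that the antibody is usable.

Since these are untreated littermates, you could also pool some chromatin and try 1, 2 and 5 µg of antibody on identical material. That gives you a working amount from the same experiment, and you can keep the rest in aliquots at −80 °C for testing future lots.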